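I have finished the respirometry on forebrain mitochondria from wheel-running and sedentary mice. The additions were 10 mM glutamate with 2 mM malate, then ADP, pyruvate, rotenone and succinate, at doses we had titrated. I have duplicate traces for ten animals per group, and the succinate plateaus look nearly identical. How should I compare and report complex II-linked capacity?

Use the plateaus as they stand. Matching succinate rates can mislead when a run begins with α-ketoglutarate and malate, which probably promote oxaloacetate inhibition of complex II despite rotenone. Yours began with glutamate, which removes oxaloacetate, so that concern does not apply.

Normalise each plateau to mitochondrial protein, average the duplicates for each mouse, and compare the groups with Welch's t-test. Report the absolute rates and the difference with its confidence interval. If the interval excludes a meaningful change, conclude that complex II-linked capacity is similar in running and sedentary mice.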